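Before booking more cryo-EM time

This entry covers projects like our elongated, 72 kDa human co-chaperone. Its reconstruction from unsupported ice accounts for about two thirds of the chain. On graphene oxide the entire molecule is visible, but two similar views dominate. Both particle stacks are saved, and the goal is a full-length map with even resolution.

Search the unsupported data for whole molecules before tilting.

1. Reinstate rejected particles and exclude the abundant truncated classes, since these can obscure an intact minority.
2. Reclassify the rest repeatedly in 2D with more classes, giving rare complete views room to separate. Classification in 3D may miss the distinction.
3. Compare orientations, because success is documented for only one protein. Refine the intact particles from both grids together if they fill each other's gaps.
4. Otherwise, pilot a 30–35° tilt. It weakens signal and results vary, but proteins this small can benefit.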